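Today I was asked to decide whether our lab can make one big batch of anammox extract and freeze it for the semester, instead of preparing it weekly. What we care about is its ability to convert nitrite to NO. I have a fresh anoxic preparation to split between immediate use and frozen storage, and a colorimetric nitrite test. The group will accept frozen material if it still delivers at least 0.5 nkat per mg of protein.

That cutoff is absolute, so anything in my assay that depresses the rate could make me reject good material. Crude extract is only expected to give around 0.7 nkat/mg, which leaves little margin.

My instinct would be to shake the vials to drive off NO, a likely inhibitor. But lower activity has been seen with shaking in Kuenenia extract, and I might blame that loss on the freezer. What helps is a generous gas space. A thin, slowly reacting film should shed its NO by diffusion, so my vials will sit still. Nobody has established why shaking hurts or by how much, and support for the effect is slim. I can check it on one aliquot, run both ways with enzyme-free blanks for each, and change course only if shaking proves better.

For fresh and thawed samples alike, I'll dilute to 0.03 mg protein per mL in oxygen-free 200 mM phosphate, pH 6.2, with 0.2 mM phenazine ethosulfate and 1 mM ascorbate. I mustn't chase signal by lowering the pH or exceeding 2 mM ascorbate, since chemical nitrite loss could flatter a bad batch. Nitrite goes in last, at 0.5 mM. Then I'll seal 0.3 mL portions in 20 mL vials and park them in a dark 30 °C cabinet.

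I'll read nitrite at the start and hourly for four hours, changing the loading or duration if the decline is faint or curved. After subtracting the blank, I'll divide the hourly loss in µM by 3,600 and then by 0.03 to get nkat/mg. The cutoff therefore corresponds to 54 µM per hour.

Before trusting that number, I want almost no activity when extract, donor or mediator is missing. I also want a ¹⁵N-nitrite run under helium, with GC-MS showing that moles of NO + 2 × N₂O + 2 × N₂ account for the nitrite used. That sum includes dissolved gas from Henry's law, and ammonium should barely form.

If aliquots stay above the cutoff over the storage period we need, I'll recommend freezing.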